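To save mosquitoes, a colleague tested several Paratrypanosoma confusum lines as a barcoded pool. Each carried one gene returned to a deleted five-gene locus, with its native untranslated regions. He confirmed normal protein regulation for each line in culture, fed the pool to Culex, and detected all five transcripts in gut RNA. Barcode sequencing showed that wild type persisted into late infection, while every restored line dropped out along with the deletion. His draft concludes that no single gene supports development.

Hold that conclusion until each protein has been measured in cells from mosquitoes, beside a line carrying the complete, unrearranged locus. Barcodes count cells and RNA shows transcription. A native-site construct can pass both of his expression checks and still supply no detectable protein in the gut.

Because ordinary staining cannot read barcodes, he should feed each line separately, with wild-type, deletion and complete-locus groups in parallel. He should dissect during normal expression, before dropout where possible, and perform immunofluorescence with cultured cells alongside at unchanged settings. Gut-derived deletion cells supply the background. Within each morphological stage, he should compare protein location, brightness and the proportion of cells stained.

A gene can be called insufficient in this background only if the complete locus rescues and the single-gene line expresses comparably yet still fails. A blank signal at a normally expressing stage makes the construct suspect. If a line disappears before that stage, missing protein may be either the reason or the outcome. Such lines should be listed as not rescued, with sufficiency still unknown.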